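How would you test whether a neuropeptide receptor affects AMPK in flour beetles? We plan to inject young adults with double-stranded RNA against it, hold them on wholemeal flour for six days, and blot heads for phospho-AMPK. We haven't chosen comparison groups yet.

Best answer: You are delivering a load of material to test one property of it, and the load may have effects of its own. Lipid-protein disks used to carry signals to blood progenitors boost cell numbers even when empty, for unknown reasons, so buffer controls overcredit the cargo.

Likewise, buffer-injected beetles would let any response to double-stranded RNA pass for receptor function.

In Drosophila neurons, targetless hairpins can elevate head phospho-AMPK two- to threefold, probably by triggering RNAi machinery. Driver-only or undriven flies miss this, and a second hairpin cannot rule it out. I only suspect it in beetles.

Inject GFP double-stranded RNA of similar length, at the same dose and volume, and include buffer and two unrelated gene targets. Blot everything together. GFP against buffer should expose any general response, and receptor against GFP tests your gene.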